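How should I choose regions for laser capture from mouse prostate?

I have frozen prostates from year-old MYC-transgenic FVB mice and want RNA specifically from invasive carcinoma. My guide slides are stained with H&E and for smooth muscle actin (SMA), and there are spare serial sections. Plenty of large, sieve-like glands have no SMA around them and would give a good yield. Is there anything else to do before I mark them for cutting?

Most people would capture whatever lacks SMA, but that would mix pre-invasive cells into your carcinoma RNA. With MYC as the driver, cribriform prostatic intraepithelial neoplasia (PIN) often sheds nearly all its muscle while keeping basal cells.

Stain neighboring sections for keratin 5 or p63, checking that benign glands label. Collect as carcinoma only glands that infiltrate stroma or fat and have no basal cells at two levels. Keep small buds leaving cribriform glands in a separate tube. Microinvasion begins there, and its nuclei look less atypical than those of PIN.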